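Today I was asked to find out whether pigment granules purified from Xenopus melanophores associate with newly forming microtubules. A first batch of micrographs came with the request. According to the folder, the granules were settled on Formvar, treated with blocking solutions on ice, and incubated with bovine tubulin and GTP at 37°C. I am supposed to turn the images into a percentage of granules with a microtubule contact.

A microtubule ends up touching a granule in these pictures either because the granule held it or because it stuck to the film nearby. I cannot tell which by looking. Since ice-only blocking can leave Formvar tacky at 37°C, any percentage from this folder may be too high, by an unknown amount.

I need fresh grids, then. After the cold blocks and a rinse, I will give them 15 minutes at 37°C on 10% goat serum, with protease inhibitors at 1:100 to protect the granule proteins, and rinse again before tubulin. Could I simply prewarm in buffer? No, because if heat opens up sites, something has to occupy them.

That explanation is unproven, so I will first count microtubules per random field without granules. Unblocked film will confirm assembly, cold-blocked film will reveal the old protocol's background, and film blocked at both temperatures ought to be almost clear. Otherwise I will block warm for longer and recount. I will report the granule percentage beside that for equally sized latex beads treated the same way.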